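A difference that comes and goes is invisible to measurements taken on either side of it. For example, a dye given through the nose marks mouse lung macrophages. During allergen challenge, dendritic cells briefly carry it too, possibly from swallowing marked cells. Opening and closing checks miss the episode. Which cells a marker identifies can thus depend on when you ask.

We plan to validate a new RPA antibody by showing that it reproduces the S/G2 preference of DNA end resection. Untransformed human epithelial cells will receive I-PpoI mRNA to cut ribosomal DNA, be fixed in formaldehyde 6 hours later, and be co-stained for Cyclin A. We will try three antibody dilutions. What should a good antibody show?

This plan also judges specificity after an unwatched interval. RPA corresponds to the dye, and G1 cells to the unexpected carriers. Here, however, it is the specific phase that passes, so the extra samples must come early.

Nucleolar RPA is almost wholly an S/G2 signal for 2 hours. G1 cells begin resecting near 4 hours, possibly because their breaks are continually renewed. Expect a good antibody to stain both groups at 6 hours, and so risk rejection as nonspecific. Validate it this way instead.

1. Fix at 0, 1, 2, 4 and 6 hours.
2. Verify similar early γH2AX in both groups.
3. Define background with catalytically inactive nuclease, and check that CtIP depletion lowers the signal.
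4. Judge S/G2 preference at 1 to 2 hours.
5. Record late G1 staining separately, without counting it against the antibody.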